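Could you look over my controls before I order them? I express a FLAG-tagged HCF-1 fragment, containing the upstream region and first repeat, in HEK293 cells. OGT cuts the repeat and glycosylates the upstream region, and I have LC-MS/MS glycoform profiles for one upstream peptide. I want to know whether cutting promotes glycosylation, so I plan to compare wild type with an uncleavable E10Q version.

Block cleavage by disrupting docking instead. Change repeat threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10, and confirm with a second construct lacking the repeat. The upstream region recruits OGT independently.

E10Q binds UDP-GlcNAc-loaded OGT more tightly and probably traps it, lowering glycosylation even if cutting is irrelevant. Trapping in cells remains an inference.

Verify that both new constructs stay uncut, then compare replicate profiles. If both match wild type, cleavage matters little, whatever E10Q does. A shared change could mean either lost cleavage or lost recruitment.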